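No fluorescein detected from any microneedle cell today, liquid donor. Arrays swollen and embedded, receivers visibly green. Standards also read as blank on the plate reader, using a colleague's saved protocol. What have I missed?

The saved protocol is almost certainly the problem. Blank standards point to the measurement, and green receivers show that fluorescein got through.

Open the settings and confirm that it reads fluorescence intensity, with excitation near 485 nm and emission near 520 nm, and that the matching filters are actually fitted. Then check that it reads the wells you filled, and reads from the top, since bottom reading through an opaque plate gives nothing. Finally, reset the gain and focal height on your highest standard, and make sure no standard or sample well is assigned as the blank.

For a quick test, read buffer and about 1 µg/mL fluorescein in pH 7.4 PBS in a black plate, using a fresh protocol and looking at raw counts. If that works but your standards don't, remake them in PBS, as acid strongly suppresses the signal. If it glows under blue light but still reads blank, suspect the lamp or optics and try another reader. You can also measure absorbance at 490 nm in a clear plate, which should work well for visibly green samples.

You shouldn't need to repeat the experiment. Keep the samples sealed, cold and dark, and reread them at 1:10, 1:100 and 1:1000 alongside standards at the same gain, because they may saturate the detector once the settings are right.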